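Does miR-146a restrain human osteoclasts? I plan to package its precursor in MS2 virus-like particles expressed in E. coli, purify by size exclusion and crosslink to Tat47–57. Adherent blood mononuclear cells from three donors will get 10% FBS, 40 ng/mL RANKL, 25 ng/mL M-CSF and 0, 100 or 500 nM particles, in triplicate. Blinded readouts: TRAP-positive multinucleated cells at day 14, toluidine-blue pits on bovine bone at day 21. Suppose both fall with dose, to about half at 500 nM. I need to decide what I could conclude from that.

The dose series raises the carrier and its contaminants together with the microRNA, so their amounts matter. An MS2 shell is roughly 2.5 MDa, making 500 nM particles about 1.3 mg/mL protein. Size exclusion removes endotoxin poorly because its aggregates are also large. Even one part per million by mass would give roughly 1 ng/mL, enough to activate monocytes, and far more contamination is plausible. Early endotoxin exposure diverts these precursors from osteoclast differentiation within hours to days and also induces their own miR-146a. Packaged bacterial RNA can add similar innate stimulation.

Tat is another concern. A few dozen peptides per particle would supply roughly 10–20 μM cationic peptide in multivalent form, which could impair survival over two to three weeks. Either effect could readily halve osteoclast numbers, and fewer osteoclasts would make fewer pits, so the second readout cannot settle the cause.

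The result would show only that this preparation suppresses osteoclast formation and total resorption. Attribution to miR-146a requires identically prepared Tat particles carrying a scrambled or seed-mutant precursor, with matched doses, endotoxin removed and measured, and viability checked. Suppression beyond that control, with reduced TRAF6 or IRAK1, would support a microRNA effect, while inhibiting endogenous miR-146a would test whether it normally restrains osteoclasts.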